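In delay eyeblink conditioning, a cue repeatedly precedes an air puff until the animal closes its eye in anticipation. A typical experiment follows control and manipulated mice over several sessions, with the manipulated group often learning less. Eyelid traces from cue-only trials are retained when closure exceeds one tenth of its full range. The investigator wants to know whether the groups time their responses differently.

Let retained traces contain learned closures with mean latency L and variance A, plus a proportion f of small chance movements with mean R and variance B. Pooling them gives:

mean = L + f(R − L)

variance = (1 − f)A + fB + f(1 − f)(R − L)²

Poorer learners have a higher f. Their onsets and peaks can consequently appear shifted and less precise even when L and A are normal.

Although f is unobserved, chance movements concentrate at low amplitudes. It follows that you should inspect an amplitude-versus-latency plot and condition the primary onset and peak analyses on trial size:

`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

This requires overlapping amplitudes, without centering by mouse or group. Because it can also remove real effects that accompany smaller responses, report the unadjusted fit beside it.

The extra variance needs its own check. Raise the cutoff above the chance movements while blind to group, refit, and compare each animal's standard deviation divided by its mean at both cutoffs.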